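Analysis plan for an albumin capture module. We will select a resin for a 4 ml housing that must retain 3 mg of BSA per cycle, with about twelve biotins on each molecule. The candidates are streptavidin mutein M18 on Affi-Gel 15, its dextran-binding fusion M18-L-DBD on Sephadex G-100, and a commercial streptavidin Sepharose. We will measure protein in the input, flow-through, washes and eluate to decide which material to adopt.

The primary outcome will be milligrams of BSA bound per millilitre of settled gel. The module needs more than 0.75 mg/ml. Ranking by binding per tetramer would favour the oriented fusion, although its sparse ligand gives it about half the capacity of amine-coupled M18.

1. We will prepare Affi-Gel 15 by amine-coupling 1 mg of M18 per ml, and load Sephadex to saturation with the fusion. Half saturation is excluded because it would halve capacity again.

2. We will predict capacity as density in nmol/ml × targets per ligand × 66 kDa ÷ 1,000, counting each tetramer as one ligand. For Affi-Gel, assuming complete coupling, 15 nmol/ml and one BSA per tetramer give about 1 mg/ml. For the fusion, 5 nmol/ml and 1.5 BSA give about 0.5 mg/ml. The housing should thus hold about 4 mg or 2 mg, respectively.

3. We will estimate the commercial resin from its own stated ligand density. Chemical attachment earns it no credit, since such products can carry about as little ligand as the fusion resin.

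4. We will overload 0.25 ml beds and matching ligand-free blanks with 1 mg of BSA each, using the module's contact time. If little protein breaks through, we will increase the load.

5. Bound protein will equal input minus flow-through and washes. We will subtract the blank's value and divide by bed volume. Eluted protein will be reported separately, because capture does not ensure recovery.

6. Any per-tetramer comparison will state its coupling assumption. We will not assign differences to orientation or lysine modification, which these measurements cannot establish.

Amine-coupled M18 is our default. Once its batch check confirms room for the load, we will fill the housing with 4 ml and run 3 mg per cycle, switching only for a candidate that both binds and releases more.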